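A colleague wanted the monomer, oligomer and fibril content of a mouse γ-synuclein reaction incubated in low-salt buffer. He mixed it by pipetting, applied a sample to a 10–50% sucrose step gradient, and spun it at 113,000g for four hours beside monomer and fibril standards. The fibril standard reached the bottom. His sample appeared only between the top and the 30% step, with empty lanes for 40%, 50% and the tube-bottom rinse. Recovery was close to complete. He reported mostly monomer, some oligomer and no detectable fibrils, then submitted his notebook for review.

His interpretation is sound. The thing to look for when reviewing such a gradient is protein in the densest layers or beneath them. Some synuclein oligomers sediment there together with fibrils, so calling all of it fibril can exaggerate fibril content. In that event, one first pellets and quantifies fibrils in sucrose-free buffer at 100,000g for 30 minutes, then puts the supernatant on the gradient.

His unfractionated reaction left nothing below the 30% step. There is therefore no mixed band to divide, and he can finish from the existing gel as follows.

1. He should measure the synuclein band in every lane, making sure that the intensities fall within the linear range of the stain.
2. He should convert each intensity to an amount for the whole fraction, allowing for the fraction's volume and the portion loaded on the gel.
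3. He should add these amounts and record the sum against the input. His nearly complete recovery matters because it argues against a substantial mass of aggregate having been lost from the analysis.
4. He should set the monomer boundary from his monomer standard, which will normally lie at 10% sucrose or less. The protein below that boundary, here extending through the 20–30% steps, is light oligomer.
5. He should calculate monomer percentage as 100 times the amount in the monomer zone divided by the total recovered, and oligomer percentage in the same way from the deeper fractions.
6. He should list fibrils as not detected. His fibril standard shows that the run would have carried them to the bottom.

The write-up should mention that these categories describe sedimentation behavior, so small or fragile oligomers may be scored as monomer. A different buffer or variant could produce dense material, and he should inspect the lowest fractions each time. For this reaction, the report can be approved without further centrifugation.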